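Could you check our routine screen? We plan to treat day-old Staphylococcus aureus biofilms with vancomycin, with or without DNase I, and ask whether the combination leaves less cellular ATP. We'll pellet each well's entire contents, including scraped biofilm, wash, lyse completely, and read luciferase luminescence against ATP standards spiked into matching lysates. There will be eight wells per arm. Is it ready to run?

An enzyme that loosens biofilm makes me ask whether the readout depends on how cells are grouped. Trouble arises when a method scores each object once, whatever it contains. In single-cell sequencing, for example, a white blood cell and an unnoticed red cell probably sometimes pass as one cell.

With staphylococci, the vulnerable method is plating. DNase probably splits aggregates left by homogenization, so each survivor contributes more to the colony count and extra killing can be masked. Equal counts would then need an enzyme-only control and an aggregation check.

Your assay never counts objects, though. After complete lysis, twenty cells contribute their ATP whether they were stuck together or apart, and pelleting the whole well retains those that detached. Run the eight wells per arm as planned, convert luminescence using your standards, and compare cellular ATP directly.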